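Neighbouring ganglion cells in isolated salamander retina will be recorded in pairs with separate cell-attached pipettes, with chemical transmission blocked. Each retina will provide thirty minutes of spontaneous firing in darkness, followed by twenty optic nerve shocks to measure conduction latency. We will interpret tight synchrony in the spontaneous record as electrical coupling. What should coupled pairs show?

Spike-sorting errors can distort correlations, but here each cell has its own pipette.

Inferring connections in a stimulated preparation does raise the question of whether the stimulus changed the cells. Brief excitation after nerve shock survives a gap-junction blocker that removes later suppression, and may partly reflect intrinsic excitability, so those phases need separate tests. That problem requires a shock before the spikes being interpreted, however, and these shocks all come afterwards. The usual reading holds, and coupled pairs should tend to fire within a few milliseconds of each other.

1. Record spontaneous firing and then measure latencies, as drafted.
2. Cross-correlate the spontaneous spike trains.
3. Read narrow peaks flanking zero lag as evidence of electrical coupling.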